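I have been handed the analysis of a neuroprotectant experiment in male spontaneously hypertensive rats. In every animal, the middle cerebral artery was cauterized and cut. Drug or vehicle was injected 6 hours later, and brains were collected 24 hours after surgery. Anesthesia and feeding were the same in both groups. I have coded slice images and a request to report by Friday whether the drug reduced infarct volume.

The 6-hour timing makes me pause over the controls. In this strain, restoring flow that late can yield a day-old infarct around one and a half times the permanent size, even though restoring it at 2 to 4 hours changes little. Reports are mixed, so anyone reopening that late should check with both permanent and time-matched reperfused vehicle groups.

That problem requires the artery to reopen, however, and these arteries were cauterized and cut. Six hours is simply when the injection happened. Both groups remained occluded, so the existing vehicle group is the right comparator and I need no extra arm.

I will do the ordinary analysis. Keeping the images coded, I will subtract surviving ipsilateral area from contralateral hemisphere area on each slice, multiply by thickness and add the slices up. Swelling gets its own column, as the contralateral to ipsilateral ratio. Then I will unblind, compare drug with vehicle using a two-sample t test, and report the 24-hour difference with its confidence interval.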